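Photolabelling locates a drug's binding sites by attaching a light-activated analogue to them. Customarily, a site counts only if excess drug blocks labelling. Yet real sites for weak, greasy drugs can fail, possibly because the analogue binds more tightly. A test suited to clear cases can leave others unresolved.

**Exercise**

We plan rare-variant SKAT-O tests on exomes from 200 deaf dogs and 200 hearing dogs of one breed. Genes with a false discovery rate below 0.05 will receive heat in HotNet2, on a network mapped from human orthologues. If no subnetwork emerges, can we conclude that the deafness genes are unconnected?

**Solution**

One demanding criterion removes candidates before their other credentials are examined, which selectively loses weak positives. Like an unblocked site, a nonsignificant gene may be real, and diffusion is unlikely to restore it. An empty result could therefore conceal a connected module. With under 20 heated genes, the software may not have run.

Treat HotNet2 as a shortlist filter. Assign −log p to network genes with q < 0.5, or the top 20 if fewer qualify, and zero elsewhere. Local FDR inflections are unreliable, and 50 or 100 genes can drive precision below half. These limits come from simulated human exomes, so plant a known module in the dog data and check that this rule recovers it before interpreting an absence.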